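Separating ATP hydrolysis from DNA binding is the job of the yeast mutant Orc4-R267A, which I've been reading about. It should leave the replication-origin complex bound but unable to use its ATP. Under stringent conditions it loses ATP-stimulated binding as well, inflating the apparent role of hydrolysis.

My other reading concerned protein tails recognised by 14-3-3 adaptors. Removing the final residue seems to destroy recognition in cells, yet a synthetic, phosphorylated version still binds reasonably well. The deletion also hinders phosphate attachment. Both mutations, then, deliver two injuries that are easily read as one.

Now for my own task.

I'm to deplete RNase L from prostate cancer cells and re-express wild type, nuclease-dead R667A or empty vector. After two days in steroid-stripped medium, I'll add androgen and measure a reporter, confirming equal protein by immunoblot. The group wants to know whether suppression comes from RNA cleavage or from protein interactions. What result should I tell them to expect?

I too would be depending on one supposedly selective change. Cleavage is my equivalent of hydrolysis, and those interactions might be the hidden second injury. If so, either mechanism would give the same result, and we'd read it as cleavage. Unlike the extra defects in my reading, this one is only proposed, so I'd need to test binding to known partners such as Filamin A by co-immunoprecipitation before claiming it.

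The actual forecast comes from what is known of RNase L: R667A should fail to suppress, even though Y312A, inactive through a lost activator contact, suppresses normally.

I'll tell them to expect that failure, and that it won't establish a need for catalysis. To address their question, I'll include Y312A and residues 1–335 at matched levels, checking ribosomal RNA cleavage after poly(I:C) transfection in cells lacking their own activity. A variant that lowers the reporter without cleaving will count for more than R667A's failure.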